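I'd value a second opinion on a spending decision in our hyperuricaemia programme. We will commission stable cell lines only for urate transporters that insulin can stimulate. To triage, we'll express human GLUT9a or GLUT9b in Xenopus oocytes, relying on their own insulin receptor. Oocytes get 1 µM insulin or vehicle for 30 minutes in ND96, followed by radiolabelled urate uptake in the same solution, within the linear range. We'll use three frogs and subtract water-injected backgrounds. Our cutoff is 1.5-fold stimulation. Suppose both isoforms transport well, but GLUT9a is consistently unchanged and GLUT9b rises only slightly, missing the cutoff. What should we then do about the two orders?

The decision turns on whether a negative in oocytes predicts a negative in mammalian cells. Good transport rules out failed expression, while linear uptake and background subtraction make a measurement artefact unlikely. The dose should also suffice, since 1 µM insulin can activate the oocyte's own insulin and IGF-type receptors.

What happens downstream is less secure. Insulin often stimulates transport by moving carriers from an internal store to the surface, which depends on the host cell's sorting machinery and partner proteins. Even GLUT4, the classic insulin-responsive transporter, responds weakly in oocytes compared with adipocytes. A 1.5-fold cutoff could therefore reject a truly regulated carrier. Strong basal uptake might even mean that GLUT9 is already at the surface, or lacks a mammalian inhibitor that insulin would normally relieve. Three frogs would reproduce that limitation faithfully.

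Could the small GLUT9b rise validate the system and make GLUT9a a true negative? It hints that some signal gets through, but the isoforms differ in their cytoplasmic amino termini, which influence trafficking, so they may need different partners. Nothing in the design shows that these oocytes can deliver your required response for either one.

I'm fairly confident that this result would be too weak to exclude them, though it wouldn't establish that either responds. Before giving up on the oocyte, is the limitation in the cell or in the solution around it? Your design uses only one buffer, so it cannot tell. Here I have to rely on a small amount of experimental evidence rather than deduction. The 2 mM potassium in ND96 is enough to mask responses through the oocyte's own insulin receptor. In potassium-free medium, an apparently inert GLUT9a can respond severalfold and exceed GLUT9b's fold increase.

The reason is less certain than the effect. Stronger insulin signalling is the suggested explanation, but membrane voltage or a direct action of potassium on the transporter could contribute. The medium is also unphysiological, so it shows a capacity to respond without establishing sizes or rankings in the kidney. That capacity is what your triage asks about.

I would hold both orders and repeat the assay with KCl replaced by NaCl, using 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Keep ND96 for expression, and switch for both insulin treatment and uptake. Include a parallel ND96 arm, giving each buffer its own vehicle and water controls. Since the two baselines can shift unequally, record the absolute gain in uptake as well as the ratio. Then apply your cutoff to the potassium-free results, where both isoforms may well earn their cell lines.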